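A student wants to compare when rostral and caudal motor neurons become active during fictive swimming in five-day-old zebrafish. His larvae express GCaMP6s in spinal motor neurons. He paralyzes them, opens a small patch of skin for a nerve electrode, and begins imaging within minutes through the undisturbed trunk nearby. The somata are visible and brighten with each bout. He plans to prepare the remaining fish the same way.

**When would this experiment require wider skinning and a long incubation?**
It would if the neurons had to acquire an AM indicator from the bath. One would then peel the midbody skin and leave dye on the muscle for an hour. The muscle would be kept whole because its motor axons are the presumed entry route, and cutting the incubation short might give dim cells.

**Does he need to change his preparation?**
He does not. His neurons make their own GCaMP6s, so brightness and selectivity depend on expression of the transgene. There is no uptake step to protect or wait for. Adding a green dye would only mix a second signal into the same channel. The small opening for the electrode is sufficient.

**How should he proceed?**
He should continue recording, subtract background from each soma, and compute ΔF/F = (F − F0)/F0 against a resting baseline. He can then align the traces to bout onset in the nerve signal. GCaMP6s is slow, so he should compare activity across bouts without trying to resolve individual tail beat cycles.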